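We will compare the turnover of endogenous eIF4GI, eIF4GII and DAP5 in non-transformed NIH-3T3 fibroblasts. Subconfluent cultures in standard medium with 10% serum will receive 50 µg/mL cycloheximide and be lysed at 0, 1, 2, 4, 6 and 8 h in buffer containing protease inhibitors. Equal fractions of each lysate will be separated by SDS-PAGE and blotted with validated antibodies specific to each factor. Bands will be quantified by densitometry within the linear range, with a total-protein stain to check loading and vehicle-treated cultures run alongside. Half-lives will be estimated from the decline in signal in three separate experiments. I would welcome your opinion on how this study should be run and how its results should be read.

A chase measures degradation only if synthesis has effectively stopped, so I first considered whether residual translation could make these factors look too stable. At 50 µg/mL, cycloheximide typically suppresses synthesis by roughly 95% or more. Even with a 5% leak, a protein with a true half-life of 4 h would fall to about 29% at 8 h instead of 25%, which is within ordinary blotting error. DAP5's reported cap-independent translation offers no escape, because the drug blocks elongation. This should not change your comparison.

The length of the chase matters more for how you report the numbers. A protein with a 4 h half-life loses 75% of its signal by 8 h, whereas one with a 24 h half-life loses only about 20%, which is hard to quantify by densitometry. A nearly flat trace is still informative, but it gives a lower bound. I would not extend the chase much, since prolonged arrest increasingly disturbs the cells.

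These factors are also caspase substrates, so apoptosis could mimic turnover. It would take a sizeable fraction of dying cells to do so, which is unlikely within 8 h in serum-fed NIH-3T3 cells without another death stimulus. Looking for detachment and cleavage fragments at the last time point is enough.

I would run the study as planned. Loading equal fractions is appropriate because it follows the protein remaining per culture, and the total-protein stain should identify loading errors without being used to normalise away a gradual real decline. Express each full-length band relative to its own time zero, fit a first-order decay for each experiment, and calculate the half-life as ln 2 divided by the rate constant. Vehicle cultures should hold steady or rise as they grow. Read a reproducibly steeper decline as faster turnover under translation arrest, and report any factor that does not fall by half as having a half-life longer than 8 h.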